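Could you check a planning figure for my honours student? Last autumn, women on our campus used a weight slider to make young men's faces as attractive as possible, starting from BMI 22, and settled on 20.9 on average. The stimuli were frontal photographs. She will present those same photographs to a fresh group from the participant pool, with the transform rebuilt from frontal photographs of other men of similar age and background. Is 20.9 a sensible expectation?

Preferred facial weight depends on how the faces are displayed, much more than on which comparable people rate them or supply the transform. Had your student switched to 3D heads seen from the front and in half-profile, you would provisionally add about 1.4 BMI units, enough to cancel the apparent taste for slimming. She is using frontal photographs again, however, so last autumn's figure is the right anchor. Keep 20.9 without correction, allow for ordinary sampling error, and expect the new raters and rebuilt transform to make little difference.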